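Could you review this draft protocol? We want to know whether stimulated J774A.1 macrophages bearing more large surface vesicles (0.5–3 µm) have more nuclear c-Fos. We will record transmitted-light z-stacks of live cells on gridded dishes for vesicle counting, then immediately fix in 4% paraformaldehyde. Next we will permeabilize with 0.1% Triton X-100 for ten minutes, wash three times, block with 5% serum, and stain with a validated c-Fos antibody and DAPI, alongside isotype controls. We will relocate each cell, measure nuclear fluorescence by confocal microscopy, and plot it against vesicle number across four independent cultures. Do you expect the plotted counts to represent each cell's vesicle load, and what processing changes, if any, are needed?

The vesicle count comes from z-stacks of living cells, so the first issue is what those images capture. Objects of 0.5–3 µm are detectable with good transmitted-light optics, although the smallest, especially beneath the cell or among ruffles, will sometimes be missed. Focusing through the stack helps distinguish rounded surface vesicles from folds and internal vacuoles. The count is therefore a reasonable measure of large vesicles present at that moment, which is the quantity of interest, even though it omits any already shed.

The cells then meet paraformaldehyde, which can induce blebs and preserves lipids poorly. Triton extracts membranes, and three washes may carry away much of what remains of the vesicles. These changes would seriously distort a count made on stained cells. Here, however, the vesicles have already been recorded, and neither their loss nor the appearance of new blebs can alter the saved stacks.

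What must survive processing is nuclear c-Fos and the identity of each cell. Immediate fixation leaves little time for the protein's abundance to change and crosslinks it in place, while Triton gives the antibody access to the nucleus. Macrophage Fc receptors could retain antibody, but serum blocking and isotype controls address this, and confocal measurement within the DAPI outline excludes most surface signal. Any c-Fos lost with the vesicles lay outside the nucleus anyway.

Some cells may detach during washing, but this removes whole points from the plot without changing the counts of those remaining, and substantial loss is unlikely for fixed, adherent macrophages. The grid links each remaining nucleus to its live image, and four independent cultures show whether the association repeats beyond one preparation.

The plotted counts should therefore represent each cell's large surface vesicle load at imaging, with little risk of distortion from the staining procedure. No processing changes are needed, and the protocol can proceed as drafted.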